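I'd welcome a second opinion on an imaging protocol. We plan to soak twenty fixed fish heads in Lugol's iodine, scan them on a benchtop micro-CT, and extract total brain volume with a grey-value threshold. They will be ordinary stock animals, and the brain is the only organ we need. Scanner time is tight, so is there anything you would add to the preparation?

Remove both lenses from each head before it goes into the iodine. Lenses become very heavily stained and can generate artefacts, so a protocol that anticipates trouble only from bone and teeth leaves a possible source in place. The case for this is built on scattered experience with goldfish and bamboo sharks, but it deserves attention when your measurement depends on grey values.

Incise the rim of the cornea, keeping the opening small. Divide the suspensory ligament and the lens muscle, then draw out the lens while leaving the eye cup seated in the orbit. Repeat on the other side and stain. On your first scan, confirm that slices near the orbits have no streaks or distorted grey values before setting the threshold.

Heads prepared this way give usable brain scans. Whether raising the voltage, adding a filter or correcting in software would do as well remains an open question. Precious specimens would justify first scanning a stained spare with and without its lenses. Yours are replaceable and the cut costs little, so prepare all twenty this way.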